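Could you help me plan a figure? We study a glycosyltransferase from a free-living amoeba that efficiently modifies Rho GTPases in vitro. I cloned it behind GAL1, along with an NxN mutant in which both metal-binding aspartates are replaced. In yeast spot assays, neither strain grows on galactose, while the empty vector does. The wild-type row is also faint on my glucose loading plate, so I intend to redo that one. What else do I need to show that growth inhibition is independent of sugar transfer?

Keep that glucose plate, because it may show that inhibition does depend on sugar transfer. GAL1 leaks on glucose, and a few enzyme molecules can modify many GTPases. Galactose raises expression by orders of magnitude, so even slight activity in the NxN mutant could stop growth. Two blank rows cannot tell you how different the proteins are.

1. Make fresh transformants of all three plasmids, noting any scarce or small wild-type colonies. Keep them in selective glucose medium, since raffinose relieves repression and may select suppressors.
2. Adjust several independent cultures of each to an OD600 of 1.0 and make fivefold dilutions. Matched densities and replicates are your loading check.
3. Spot 4 µL on selective glucose and galactose plates, and incubate at 30°C for three to five days. Label these as low and high expression.
4. Compare wild type with NxN on glucose first, then on galactose, against each plate's vector row. A shift of k steps is roughly a 5^k-fold difference.
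5. Draw your conclusion where the mutant grows and wild type is inhibited. If wild type alone is again faint on glucose, that supports catalytic dependence even though both fail on galactose.

If both grow normally on glucose this time, turn to galactose. Should both still fail there, the assay is saturated, and you need intermediate expression from a titratable promoter. If both fail on glucose, lower the copy number or promoter strength.

Before finishing the figure, confirm that the mutant protein is made after a brief induction. Then measure its activity in vitro or add another active-site mutation. Restored growth on galactose at similar protein levels would implicate residual catalysis. These checks matter because the evidence for this pattern is limited and qualitative, and an abundant mutant protein could also inhibit growth without catalysis.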